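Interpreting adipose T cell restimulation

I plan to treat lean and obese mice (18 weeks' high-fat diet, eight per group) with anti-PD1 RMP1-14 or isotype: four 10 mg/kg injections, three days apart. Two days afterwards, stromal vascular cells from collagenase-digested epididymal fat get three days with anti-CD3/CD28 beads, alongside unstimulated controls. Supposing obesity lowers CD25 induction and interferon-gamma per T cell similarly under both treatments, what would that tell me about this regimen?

A null treatment effect first raises the question of whether the antibody reached its target. Each injection gives roughly 300 to 500 µg, IgG persists for days, and you harvest only two days after the fourth dose. Even if interstitial levels in poorly perfused obese fat were only a few percent of plasma levels, they would be roughly micrograms per millilitre, which should occupy much of the PD1. Delivery would have to be exceptionally poor to explain your result. RMP1-14 is a rat antibody and can provoke anti-rat responses, but these are unlikely to erase exposure throughout such a short, high-dose course.

Digestion and washing do more than release cells, since they also remove free antibody, leaving PD1 newly made in culture unblocked. Collagenase preparations can trim surface proteins too, although three days allows ample resynthesis and the CD25 you measure is largely new. Washout therefore defines the question being tested, which is whether treatment in the mouse leaves T cells more responsive afterwards.

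The beads are also antibody-coated particles that macrophages can engulf, and obese fat supplies more macrophages, along with their suppressive mediators. That could contribute to the obesity gap. However, both obese treatment arms should face a similar handicap, so a substantial recovery should still show as a difference between them unless stimulation is nearly abolished. Clear induction above your unstimulated wells would argue against that.

I would read the result as showing that this regimen does not appreciably reverse the obesity-associated loss of responsiveness in these stromal vascular cultures, with failed delivery an unlikely explanation. It would not establish that PD1 played no part in creating the defect, or that earlier or continued blockade would fail. You would need sorted T cells only if you also wanted to claim that the remaining defect is intrinsic to them.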